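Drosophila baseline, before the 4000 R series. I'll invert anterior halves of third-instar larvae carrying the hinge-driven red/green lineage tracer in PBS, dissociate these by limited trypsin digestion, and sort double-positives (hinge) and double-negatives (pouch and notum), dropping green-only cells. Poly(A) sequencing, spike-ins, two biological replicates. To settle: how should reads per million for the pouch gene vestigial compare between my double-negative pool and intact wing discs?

A pouch cell begins in a wing disc attached to an inverted larval front half. Inversion exposes it but does not separate it from the brain, eye-antennal, leg and haltere discs, salivary glands or other tissues. When trypsin arrives, it is released alongside their cells. At the sorter it shows neither red nor green, exactly like an unlabelled neuron or leg disc cell, and all enter the same tube. Scatter gating may remove large polyploid cells, but not these small diploid ones.

During digestion and waiting, the cell also loses its neighbours and their Wingless and Notch signals, so vestigial transcripts may decline. With brief, cold handling, that should be secondary to dilution. Removing hinge cells would enrich vestigial only modestly, perhaps 1.5-fold at a rough estimate, whereas wing cells probably supply only a tenth to a third of this pool's messenger RNA. Haltere cells contribute some vestigial, but too little to compensate, and spike-ins cannot correct cell composition.

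Vestigial reads per million should therefore be substantially lower than in intact wing discs, roughly severalfold. As described, the pool is mixed anterior larval tissue, which elav and eyeless reads would reveal. Wing discs should be dissected free before trypsinization to obtain a pouch and notum baseline.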